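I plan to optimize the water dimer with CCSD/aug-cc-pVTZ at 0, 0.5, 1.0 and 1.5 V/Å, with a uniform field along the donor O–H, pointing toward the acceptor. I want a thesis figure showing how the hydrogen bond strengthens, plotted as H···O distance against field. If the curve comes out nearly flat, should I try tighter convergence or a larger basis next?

Before paying for either, consider that your figure uses one local dimension to represent the cost of taking a whole system apart. A distance locates the bottom of an energy well. An outside influence that acts on every part of the system can deepen that well while hardly moving it.

Your field does this by polarizing the donor bond and drawing electron density between the molecules. In the water dimer, the contact length plateaus up to about 2 V/Å, although binding clearly grows above 0.5 V/Å. Even a perfectly converged curve would lead you to underestimate the effect.

Plot the binding energy instead. At each field, optimize the dimer and each monomer, with the monomer dipoles aligned. Zero-field monomers would make their own stabilization by the field look like binding. Compute CCSD(T) energies, extrapolate to the basis set limit, and take D = E(donor) + E(acceptor) − E(dimer), noting in the caption that this includes deformation and reorientation costs.

Add the donor O–H red shift as support, with the isolated molecule's shift as a control. The two curves should agree qualitatively at your higher fields. At 0.5 V/Å, the stretch shifts red while binding marginally weakens, so follow D there.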